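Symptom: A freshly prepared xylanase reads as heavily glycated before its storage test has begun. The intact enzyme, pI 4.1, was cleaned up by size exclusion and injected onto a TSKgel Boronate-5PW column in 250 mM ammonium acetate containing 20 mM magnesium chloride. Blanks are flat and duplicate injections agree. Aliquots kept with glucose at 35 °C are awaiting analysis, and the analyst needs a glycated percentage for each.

Likely cause: The buffer salts are promoting nonspecific retention of the acidic enzyme.

Remedy: Switch to 100 mM ammonium acetate alone (7.71 g/L, pH 8.6). Adjust its concentration using fresh and stored aliquots, reducing fresh binding but stopping before duplicates diverge. Elute with 400 mM sorbitol (72.9 g/L) in that buffer, and verify that more releases nothing extra. Report bound area over combined peak area for both aliquots.

Check: Most glycated protein should still bind. Because these values rest on a single enzyme, inspect the flow-through by mass spectrometry for +162 Da species.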